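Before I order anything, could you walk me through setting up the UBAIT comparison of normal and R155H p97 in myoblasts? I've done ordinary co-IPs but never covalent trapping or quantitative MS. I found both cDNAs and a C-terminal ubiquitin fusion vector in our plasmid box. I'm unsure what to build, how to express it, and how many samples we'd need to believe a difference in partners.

I'd build four constructs: normal and R155H p97, each fused to either active K48R ubiquitin or a matched ΔGG version that cannot conjugate. Sequence your plasmids first, since many ubiquitin fusions are deliberately nonconjugatable. You want an N-terminal His-biotin acceptor or similar tag, p97 without its stop codon, a flexible linker, and ubiquitin ending at Gly76.

If your vector's ubiquitin still has Lys48, change it to arginine before building all four. Chains built there can send the bait and its catch to the proteasome, leaving almost no hits. Some baits tolerate wild-type ubiquitin, but p97 may not, since it normally delivers proteins for degradation.

Make doxycycline-inducible lentiviral pools and titrate to matched, near-endogenous expression, trying 10 to 500 ng/mL for 24 hours. Keep cells below about 70% confluence to avoid differentiation.

Pilot by western blot, looking for a ladder above the roughly 110 kDa bait that depends on active ubiquitin. Then start with about 5 mg lysate per sample and purify in 8 M urea, which removes noncovalent partners.

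Use four independent cultures per construct, giving 16 samples, ideally spanning two transductions. Ask your MS facility for label-free DIA in randomized order. Identify partners enriched over ΔGG, then compare genotypes after normalizing to bait, using limma at 5% FDR. That is reasonable for twofold changes, but use six to twelve replicates for subtler ones or scarce partners.

Your fusions will form hexamers with endogenous p97, which can dilute differences, and may disrupt binding of tail cofactors such as PLAA. R155H also lies in the N domain, far from the trap, so check capture of UFD1 or p47 before scaling up. If that fails, try N-terminal TurboID.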